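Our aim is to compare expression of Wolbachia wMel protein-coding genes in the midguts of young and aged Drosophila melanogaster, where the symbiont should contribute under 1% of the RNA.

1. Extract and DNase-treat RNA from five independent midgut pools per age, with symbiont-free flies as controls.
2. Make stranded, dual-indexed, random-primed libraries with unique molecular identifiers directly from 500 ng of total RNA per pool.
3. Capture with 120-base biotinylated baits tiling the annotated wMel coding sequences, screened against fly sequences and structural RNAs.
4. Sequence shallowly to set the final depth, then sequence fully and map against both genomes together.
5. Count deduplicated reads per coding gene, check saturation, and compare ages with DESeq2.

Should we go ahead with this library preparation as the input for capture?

Most of each library will be fly ribosomal RNA, so my first concern is whether enough symbiont message survives to be captured. If wMel supplies 0.1% of the 500 ng and a few percent of that is messenger RNA, there are roughly 10 to 25 pg of target, or tens of millions of transcripts. Even with modest conversion, I would expect useful counts for much of a genome with about 1,200 coding genes, though weakly expressed ones may be sparse.

Would depleting ribosomal RNA first help? It could raise the fraction of reads on target, but it cannot create more target molecules, and it adds handling losses. The baits already select against that background, having been screened against fly sequences and structural RNAs. Poly(A) selection would discard most bacterial messages, so random priming of total RNA suits the target.

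Next I consider whether age could change the counts without changing expression. Aged midguts may carry more Wolbachia, so equal RNA inputs need not contain equal amounts of target. However, DESeq2 size factors calculated from the wMel count table should absorb an overall shift, leaving expression relative to the rest of the symbiont's transcripts. The age with fewer bacteria could produce more PCR duplicates, but the molecular identifiers deal with those, and the shallow run and saturation check will show whether it is sampled adequately.

Older guts also tend to hold more gut bacteria, whose conserved transcripts might bind some baits. Their abundant ribosomal RNA is not targeted, their coding sequences should mostly be too divergent to map to wMel, and the symbiont-free flies provide a check on false assignments. Bait efficiency will vary between genes, but each gene is compared with itself using the same baits, so that should largely cancel. Five independent pools per age give a reasonable estimate of the remaining variation.

I am fairly confident that the preparation fits the aim, and the outline already measures the main uncertainty, which is library complexity. Yes, go ahead with these libraries as the input for capture.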